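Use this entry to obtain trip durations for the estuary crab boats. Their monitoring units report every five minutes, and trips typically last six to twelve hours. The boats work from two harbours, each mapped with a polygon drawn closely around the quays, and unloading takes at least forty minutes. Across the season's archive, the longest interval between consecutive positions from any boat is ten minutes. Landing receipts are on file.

Split the tracks at the harbour polygons. Port calls need to be inferred when units go silent long enough to conceal a stop, which merges neighbouring trips. Here no interval exceeds ten minutes and unloading takes at least forty, so every landing leaves several positions in harbour.

1. Sort positions by boat and time, and remove any implying impossible speeds, because a stray fix can create a false crossing.
2. Label each position as inside or outside a polygon. With continuous coverage, these labels show the calls directly.
3. Start each trip at the last inside position before departure and end it at the first inside position on return. The polygons hug the quays, so travel between boundary and dock is negligible.
4. Drop excursions of about four records or fewer, since these usually come from movement along the boundary.
5. Subtract start from end and report the duration. Allow about two reporting intervals of error, which is small beside a trip of several hours.
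6. Match trips to receipts as a routine check on vessel identities and dates.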